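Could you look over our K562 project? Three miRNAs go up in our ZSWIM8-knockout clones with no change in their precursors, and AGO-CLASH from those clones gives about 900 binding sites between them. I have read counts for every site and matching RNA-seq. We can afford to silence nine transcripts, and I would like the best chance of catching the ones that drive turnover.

Choose by pairing, because neither chimera counts nor expression reliably separates triggers from ordinary targets. Include sparsely supported sites. Keep those with a perfect seed match, no subsequent mismatch run longer than seven, six or more contiguous pairs in the miRNA's last 13 nucleotides, and positive vertebrate phyloP in both paired segments. Run RNAhybrid with only the miRNA's 3′ region, whose pairing usually drives degradation, and test the three lowest-energy sites per miRNA. Other groups report mixed results, so first confirm that known triggers rank well in your libraries.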